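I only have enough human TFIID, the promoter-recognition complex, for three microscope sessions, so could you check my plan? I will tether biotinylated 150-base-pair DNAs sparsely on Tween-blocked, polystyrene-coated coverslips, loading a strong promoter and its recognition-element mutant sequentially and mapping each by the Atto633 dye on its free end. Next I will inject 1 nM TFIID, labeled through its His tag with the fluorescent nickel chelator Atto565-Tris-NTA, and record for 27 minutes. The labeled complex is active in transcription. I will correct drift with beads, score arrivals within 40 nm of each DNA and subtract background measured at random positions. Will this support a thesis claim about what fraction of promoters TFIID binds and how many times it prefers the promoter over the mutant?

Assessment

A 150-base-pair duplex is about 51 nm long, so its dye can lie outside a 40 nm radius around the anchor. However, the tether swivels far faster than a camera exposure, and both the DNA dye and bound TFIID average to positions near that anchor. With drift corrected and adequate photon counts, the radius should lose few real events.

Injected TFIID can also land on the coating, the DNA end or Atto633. Only the coating is represented at random positions. End binding is at least binding to DNA, but capture by the dye would count templates that TFIID never recognized. Could the mutant correct for that? Its signal mixes real binding with the same artifact, and an added background does not cancel in a ratio. The bound fraction would rise while the preference slid toward one.

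Nothing in the plan reveals whether such capture occurs. It took an experiment to show that Atto565-Tris-NTA can stick to Atto633, an observation that remains only qualitative. Flowing free label over dye-bearing and dye-free DNA would probe it without using TFIID.

As written, the plan cannot securely support either number. Remake both DNAs with a unique restriction site beside the dye, and cut it off after mapping, since bleaching would leave its remains in place. Pilot the digestion in a spare chamber, and exclude spots still fluorescent after washing. Injecting TFIID only then should remove this bias, however large it would have been.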